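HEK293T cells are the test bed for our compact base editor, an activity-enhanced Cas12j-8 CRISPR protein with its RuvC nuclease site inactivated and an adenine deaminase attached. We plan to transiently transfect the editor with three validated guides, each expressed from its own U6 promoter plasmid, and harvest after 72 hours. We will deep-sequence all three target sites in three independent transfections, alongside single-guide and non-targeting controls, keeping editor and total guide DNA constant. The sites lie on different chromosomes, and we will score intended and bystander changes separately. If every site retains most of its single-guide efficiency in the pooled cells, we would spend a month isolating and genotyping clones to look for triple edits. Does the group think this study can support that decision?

Sequencing will give the fraction of edited alleles at each site, averaged over many cells. The month of cloning depends on something slightly different, namely how often all three edits occur in one cell. Could the sites be edited in separate subpopulations? That would require the guides to enter different cells, but transfection complexes carry many plasmid copies, and HEK293T cells usually receive them together. Cells rich in editor should tend to edit every site, so I expect more overlap than chance alone would give.

What would chance give? If each site were edited in 30% of cells, about 2.7% would carry all three, or five clones in two hundred. At 5% each, there would be only one in eight thousand. Editing every copy in this roughly triploid line would be rarer still. However, the study measures absolute allele frequencies as well as retention, so it supplies what is needed to size the screen, and genotyping will settle the rest.

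Does inactivating RuvC disturb the guides? Cas12j enzymes use that same site to process their precursor RNA, so a dead enzyme could struggle to release guides from a shared array. Here each guide has its own U6 transcript and is already validated. Nothing needs cutting apart, so that concern falls away.

Might competition for editor mislead the comparison? With total guide DNA fixed, each pooled guide gets a third of its single dose. A drop could reflect either dilution or competition, but retained efficiency would mean that neither matters much, and that is the outcome that triggers cloning. Non-targeting controls expose background errors, while separate bystander scoring keeps unwanted changes from inflating the count.

Yes, I am fairly confident that this study can support the decision, and I would run it as planned. It tests whether the three guides work together and leaves proof of triple editing to the clones, where it belongs.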